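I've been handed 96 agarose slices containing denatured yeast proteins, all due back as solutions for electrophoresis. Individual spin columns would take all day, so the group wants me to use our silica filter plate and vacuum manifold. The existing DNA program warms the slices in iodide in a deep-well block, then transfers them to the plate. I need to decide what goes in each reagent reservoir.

If I simply ran that program, I could blame the vacuum for low yields when the protein was really stuck to the silica. Hot iodide treatment may crosslink it in a plate just as in a tube. I'll therefore dispense fresh DTT to 1% before the block warms up, because putting it only in the elution reservoir comes too late. I'll bind at 5 M NaI, 1 M NaCl and just under pH 5, rinse with absolute ethanol, and release with buffered SDS. I haven't validated this plate, so known loads with and without DTT go first.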